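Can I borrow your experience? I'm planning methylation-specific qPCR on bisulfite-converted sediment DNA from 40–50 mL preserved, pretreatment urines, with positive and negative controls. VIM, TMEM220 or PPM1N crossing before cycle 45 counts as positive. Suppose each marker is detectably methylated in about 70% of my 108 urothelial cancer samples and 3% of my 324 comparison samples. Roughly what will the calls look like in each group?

Expect roughly 105 of your 108 cancers and 28 of your 324 comparison samples to be called positive, if the markers behave independently. All three miss a cancer with probability 0.3 cubed, giving about 97% sensitivity, and all three stay negative in a comparison sample with probability 0.97 cubed, giving about 91% specificity.

Could the accumulating false positives cancel the benefit? They can't exceed about 9%, so compared with one marker you add at most about 19 false calls while finding roughly 29 more cancers. Methylation markers often travel together, which would pull both totals somewhat toward the single-marker counts of 76 and 10. Your rule should separate the groups well.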